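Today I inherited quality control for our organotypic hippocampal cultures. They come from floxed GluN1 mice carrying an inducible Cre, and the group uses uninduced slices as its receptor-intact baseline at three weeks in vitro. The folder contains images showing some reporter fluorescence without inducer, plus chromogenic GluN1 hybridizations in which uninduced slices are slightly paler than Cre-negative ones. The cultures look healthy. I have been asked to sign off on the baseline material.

The fluorescence tells me Cre has been active without inducer, so I need to know how many neurons have lost their currents. I cannot read that from color. The reaction is nonlinear, and in a crowded pyramidal layer, stained cells probably cover for empty ones. Slight pallor can go with loss in roughly half the cells. The evidence for that is narrow and may not carry over to cultures, which means I have to check ours directly.

Could I just count fluorescent cells? That might exaggerate the loss, since one recombination lights the reporter while both GluN1 alleles must go. Mean current will not do either, because it cannot separate a mixture of normal and null cells from a uniform decrease. Each neuron needs its own verdict.

1. I will let the reporter identify subfields at risk, then sample them at three weeks in cultures from several pups, alongside Cre-negative floxed cultures.
2. I will clamp near −77 mV and collect spontaneous excitatory events in magnesium-free solution with 15 µM glycine and GABA receptor blockers.
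3. I will wash in 20 µM NBQX. Remaining slow events that disappear with 50 µM D-AP5 mean positive. Exclusively fast events that NBQX wipes out mean negative.
4. I will trust the scores only if practically all control cells are positive and each negative cell had clear events beforehand. The twenty largest events in two minutes should also rise and decay faster in negative cells.
5. I will report negatives over total tested, with the donor count and an exact binomial interval, allowing for shared donors. Using 3.84p(1−p)/d², an expected fraction p of 0.5 and a margin d of 0.2 call for about 24 independent cells. Halving that margin takes about 96.

This will tell me about synaptic receptors only. Until then, my entry will read: "GluN1 signal is slightly reduced in uninduced cultures, consistent with mosaic deletion. A substantial fraction of neurons may lack functional NMDA receptors, which has not been tested."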